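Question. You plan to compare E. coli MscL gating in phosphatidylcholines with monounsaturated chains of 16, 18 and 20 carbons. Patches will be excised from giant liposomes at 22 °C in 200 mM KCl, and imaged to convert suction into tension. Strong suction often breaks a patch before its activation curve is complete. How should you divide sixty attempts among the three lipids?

Model answer. Any allocation made in advance uses chain length to forecast a protein's preferred shape. Such forecasts come from extended membranes, and can fail when a small patch of lipid is enclosed and packs differently. In nanodiscs, for example, long, saturated DSPC favours expanded MscL, while thinner lipids leave it closed, possibly because the scaffold holds too few lipids over a fixed area.

These recordings, however, use fluid liposome membranes, the very setting in which the thickness rule was established. MscL flattens as it opens, so thinner bilayers lower the tension required. The 20-carbon lipid should therefore need the most suction and risk the most incomplete curves.

Give it the largest share, starting with perhaps 16, 19 and 25 attempts in order of increasing chain length, and spread each set over independent reconstitutions.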